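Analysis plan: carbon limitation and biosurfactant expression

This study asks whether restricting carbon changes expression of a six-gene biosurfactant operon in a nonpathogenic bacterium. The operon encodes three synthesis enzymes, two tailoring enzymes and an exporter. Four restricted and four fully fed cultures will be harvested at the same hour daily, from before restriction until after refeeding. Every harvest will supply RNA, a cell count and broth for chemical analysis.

Because jointly transcribed genes can respond in different directions or not at all, we will quantify all six individually by qPCR. Reference-normalized Cq will be fitted to gene, treatment, day and all interactions, with culture and RNA sample as random effects. Terms combining gene and treatment will test for divergence. Each gene's trajectory will be presented with biosurfactant per cell.

An operon-level conclusion will require concordant responses. A finding of no effect will require all six genes' intervals to fall within a prespecified negligible range. Any gene whose assay fails will be reported as unmeasured.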